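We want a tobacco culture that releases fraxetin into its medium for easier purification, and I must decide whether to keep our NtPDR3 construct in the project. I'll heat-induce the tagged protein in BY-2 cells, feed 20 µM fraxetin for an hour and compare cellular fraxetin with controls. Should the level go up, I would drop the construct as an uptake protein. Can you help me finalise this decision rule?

Base the decision on fraxetin plus its conjugates in both cells and medium. NtPDR3 can raise free cellular fraxetin while cutting stored glycosides about fivefold, so your rule could discard the exporter you want.

Quantify all forms by LC-MS in matched cultures, using fraxin to calibrate glycosides. Divide cellular moles by total recovered moles, and check that both lines return similar shares of the dose. Lower retention makes export the best bet, and reduced secretion from silenced plants would reinforce it. Keep the construct if retention falls and fraxetin in the medium rises.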